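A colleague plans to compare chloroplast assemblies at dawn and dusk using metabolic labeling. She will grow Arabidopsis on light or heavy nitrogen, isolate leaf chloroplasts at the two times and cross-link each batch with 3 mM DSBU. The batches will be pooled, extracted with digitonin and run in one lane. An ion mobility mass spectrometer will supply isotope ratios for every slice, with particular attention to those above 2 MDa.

Pooling removes variation between lanes, but it cannot rescue protein missing from the extract. Treating these chloroplasts with DSBU first lowers the digitonin yield in step with the dose, so both isotope channels will suffer, whatever the instrument. Digitonin would be fine if DSBU followed solubilization.

To capture contacts inside the organelle, she should reduce DSBU to 1 mM for 2 hours and extract the pool in 1% (w/v) SDS for 20 minutes, all at room temperature. A workable gel has large pores, 0.1% SDS in the cathode buffer and no Coomassie in sample or buffer.

SDS is usually shunned for dissociating complexes, yet here it delivers more protein and cross-links at 2–9 MDa than digitonin, dodecyl maltoside or Triton X-100. That ordering has had little testing, and she can check it on unlabeled material by mass spectrometry, since SDS lanes stain faintly. Unfolding and the running conditions may also hold ordinary complexes high in the gel.

I recommend going ahead with 1 mM DSBU and SDS, plotting the ratios against apparent mass.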